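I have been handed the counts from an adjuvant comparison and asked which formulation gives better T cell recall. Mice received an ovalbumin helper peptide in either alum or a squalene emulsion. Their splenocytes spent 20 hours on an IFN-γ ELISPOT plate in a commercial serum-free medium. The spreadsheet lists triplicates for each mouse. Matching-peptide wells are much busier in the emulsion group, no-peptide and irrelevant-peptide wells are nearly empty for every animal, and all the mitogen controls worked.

With one group standing out in a commercial medium, I should ask whether the medium is contributing. Serum-free products can contain proteins, and one immunization can prime cells that react to an ingredient. That would show up as spots without peptide, possibly in only a few mice. I would then split each animal's cells between this medium and protein-free base RPMI before interpreting the background.

Here, though, the no-peptide wells are nearly empty for every animal, including the strongest emulsion responders. Those wells held the same cells in the same medium for the same time. I am looking at individual mice, so no group average is hiding an affected one. The extra spots require the matching peptide, and I have no reason to repeat the assay in another medium.

I will average each set of triplicates, subtract each mouse's no-peptide mean from its matching-peptide mean, and express the difference per million cells. Then I will compare the adjuvants with the mouse as the unit, reporting the difference, its confidence interval and the raw backgrounds.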